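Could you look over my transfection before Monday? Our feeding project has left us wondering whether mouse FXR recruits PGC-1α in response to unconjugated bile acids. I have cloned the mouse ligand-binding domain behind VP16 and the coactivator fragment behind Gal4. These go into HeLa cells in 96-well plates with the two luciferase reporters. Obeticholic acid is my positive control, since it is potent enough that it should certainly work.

Include RXRα, because potency cannot be trusted to make up for a missing dimer partner. Even with Gal4 providing DNA binding, PGC-1α recruitment can stay invisible in HeLa until RXR is supplied, leaving your control and your bile acids falsely negative.

Try roughly 5 ng of unfused RXRα plasmid per well, alongside zero, lower and higher amounts, topped up with empty vector. Test each against vehicle, obeticholic acid and a weaker agonist, then use the least RXR that gives reproducible induction. Evidence covers few constructs, so this check matters for your mouse pair.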